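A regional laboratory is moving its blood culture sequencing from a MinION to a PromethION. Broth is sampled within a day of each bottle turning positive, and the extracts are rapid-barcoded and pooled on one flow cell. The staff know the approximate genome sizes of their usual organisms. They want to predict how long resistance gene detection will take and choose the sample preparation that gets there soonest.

Each bottle begins with a fixed supply of human DNA, while its microbes multiply. By flagging, the human share of bases, h, is typically just 0.3–0.4.

If a barcode yields T bases per hour, T(1−h) are microbial. A single organism with genome size G therefore reaches 25× coverage at t = 25G/[T(1−h)].

Now suppose that host depletion removes every human base but multiplies throughput by r. Microbial output becomes rT, so the gain is r/(1−h).

Even at r = 1, this is only about 1.6. Whenever r is below 1−h, depletion loses data, and impure depleted extracts can push r toward zero by killing pores. Because T cancels, the larger instrument faces the same trade.

It follows that purity deserves the effort. Extract untreated broth using an inhibitor-removal kit such as BiOstic Bacteremia. Clean extracts having A260/230 below 2.2 with 1.8× AMPure XP, withhold those that remain low, and subtract human reads during analysis.

The value of r is poorly established. To check locally, sequence split samples on separate flow cells and compare microbial bases per hour.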